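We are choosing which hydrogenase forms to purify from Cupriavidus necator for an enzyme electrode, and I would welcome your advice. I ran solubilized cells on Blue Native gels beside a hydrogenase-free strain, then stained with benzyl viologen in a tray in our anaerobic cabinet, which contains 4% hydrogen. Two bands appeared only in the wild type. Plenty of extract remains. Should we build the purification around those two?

Repeat the stain under pure hydrogen before choosing. Cabinet gas provides one twenty-fifth as much substrate, which can conceal a major form while others stain normally. Whether your enzymes behave this way needs checking directly.

Run two identical gels. In the cabinet, close one in a gas-tight container with anoxic buffer and 1 mM benzyl viologen. Purge it with 100% H2 at a safely vented station, and keep it under that gas until the pattern stops gaining bands. Select candidates from that gel. Stain its twin equally long in cabinet gas, solely as a comparison.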